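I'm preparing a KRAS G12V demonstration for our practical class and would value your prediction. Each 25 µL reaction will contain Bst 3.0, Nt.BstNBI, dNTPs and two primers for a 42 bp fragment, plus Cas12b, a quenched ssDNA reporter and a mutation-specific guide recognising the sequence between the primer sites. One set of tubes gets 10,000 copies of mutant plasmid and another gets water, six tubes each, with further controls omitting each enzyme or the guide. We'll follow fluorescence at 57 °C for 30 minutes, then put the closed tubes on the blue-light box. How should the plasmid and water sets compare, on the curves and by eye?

The first thing I'd weigh is that Bst with a nicking enzyme readily makes DNA even without template, so your water tubes may well contain product. With an intercalating dye, that would spoil the demonstration. Your reporter, however, is cut only when Cas12b finds its guide's target. Because that sequence lies between the primer sites, primer dimers won't contain it, and random products are very unlikely to match well enough. Background synthesis could compete for reagents, but that matters mainly near the detection limit, and 10,000 copies should give a useful margin.

Nicking amplification also starts most easily on single-stranded material, whereas your plasmid is duplex and probably supercoiled. Inefficient initiation could delay the signal, but local opening at 57 °C and existing nicks need only make a small fraction available. Both the amplification enzymes and a thermophilic Cas12b work at this temperature.

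I expect the six plasmid curves to rise clearly within 30 minutes, with some spread in onset, while the water curves stay near baseline. Under blue light, the plasmid tubes should glow and the water tubes should remain dim. The omission controls should also stay dim. To demonstrate discrimination of G12V itself, add a wild-type plasmid set.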